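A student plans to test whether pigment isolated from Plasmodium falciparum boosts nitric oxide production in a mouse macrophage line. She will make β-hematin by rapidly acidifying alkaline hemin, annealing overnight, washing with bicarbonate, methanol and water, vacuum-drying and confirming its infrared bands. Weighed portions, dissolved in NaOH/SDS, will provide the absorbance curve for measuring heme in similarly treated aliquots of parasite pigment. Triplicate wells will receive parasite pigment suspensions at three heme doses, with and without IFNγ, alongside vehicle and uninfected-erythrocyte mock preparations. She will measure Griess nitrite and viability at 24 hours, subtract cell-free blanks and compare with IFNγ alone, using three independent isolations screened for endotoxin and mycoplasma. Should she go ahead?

What catches my attention first is the rapid acid precipitation, which can give β-hematin a different crystal size and surface from parasite hemozoin. Methanol washing and drying can change its aggregation further. Those differences could matter to a macrophage, but this material never reaches the cells. It is dissolved in NaOH/SDS, as are the parasite aliquots, so both become essentially the same soluble heme and their crystal histories disappear.

Could the preparation still distort the weighing? Retained salt or water would make her overestimate heme in the parasite pigment. The water wash and vacuum drying should keep that error modest, and it would rescale every dose equally without creating an effect. Bicarbonate removes unconverted heme, and any remainder has nearly the same heme content by weight. The alkali and detergent would harm cells, but they stay in the measurement aliquots.

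The parasite pigment does enter the wells, and it absorbs and scatters light near the Griess wavelength. Cell-free blanks address that, and the dense crystals tend to settle or be engulfed, leaving little in sampled medium. Heme can also consume nitric oxide, but most of the iron is buried within crystals, and such loss would tend to shrink a boost rather than manufacture one. Viability measurements will reveal whether high doses simply kill the cells.

Endotoxin or mycoplasma could convincingly mimic synergy with IFNγ, but she screens for both, while the mock preparations cover erythrocyte residues and isolation reagents. Parasite lipids, proteins or DNA may remain attached and contribute. That would limit a claim about the bare crystal, but her question concerns pigment as isolated from the parasite.

I am fairly confident that the remaining risks are too small to mislead her on that question, and she should go ahead as planned.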